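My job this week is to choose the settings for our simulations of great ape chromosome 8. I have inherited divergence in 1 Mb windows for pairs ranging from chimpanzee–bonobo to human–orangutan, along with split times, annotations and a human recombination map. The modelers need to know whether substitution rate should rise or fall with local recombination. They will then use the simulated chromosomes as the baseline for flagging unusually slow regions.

Ordinarily I would fit one relationship across the chromosome, but that could give the interior the wrong sign. Ape chromosome ends recombine heavily and diverge a few percent faster. Removing them can reverse the trend, so a single rising baseline could falsely flag ordinary interior windows with high recombination.

I will plot divergence by position to find the upturns. Then I will compute each pair's divergence–recombination covariance for the whole chromosome and the middle half, moving the cutoff to test the sign. Half the slope of covariance against split time estimates the covariance of substitution rate with recombination. Intervals will come from resampling identical blocks across pairs.

If the interior covariance is negative and falling, the modelers need slower substitution at higher recombination there, with the fast ends handled separately. That would fit purifying selection, although mutation rate variation remains possible. Before handing over both fits, I will check exon density, GC content and ancestral population size as explanations. Evidence for the reversal is mixed, so I must test chromosome 8 itself.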